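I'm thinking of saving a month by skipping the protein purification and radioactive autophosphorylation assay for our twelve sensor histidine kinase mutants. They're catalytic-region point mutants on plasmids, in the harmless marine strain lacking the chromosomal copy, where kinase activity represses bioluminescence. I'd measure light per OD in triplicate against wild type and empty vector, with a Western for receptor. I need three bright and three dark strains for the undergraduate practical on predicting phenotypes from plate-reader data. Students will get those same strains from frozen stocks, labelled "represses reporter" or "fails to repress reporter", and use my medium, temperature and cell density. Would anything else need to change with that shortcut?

The purification and radioactive assay would tell you whether each mutant protein can phosphorylate itself, so what matters is whether anything in the practical depends on knowing that. A bright strain might have lost autophosphorylation, but it could also be defective in phosphotransfer, biased towards phosphatase activity or simply short of receptor. Light output can't separate those explanations, and the Western addresses only the last. That would be a problem if you labelled the tubes "kinase dead", but "fails to repress reporter" is true in all of those cases, and it is exactly what you are measuring.

The comparison itself is well anchored. With the chromosomal copy gone, there is no native version of the receptor to cover for a defective mutant. Wild type shows what repression looks like, empty vector shows what its absence looks like, and dividing by OD keeps a thin culture from passing as a dark one. Plasmid expression could let a weak kinase repress better than it would from a single copy, but the students will have the same plasmids, so the label would still hold.

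I would be more concerned about the phenotypes carrying over to the classroom, since bioluminescence can depend strongly on growth conditions and cell density. However, the students are getting the same strains from frozen stocks and using your medium, temperature and density. Your triplicates are therefore close to a rehearsal of their experiment, and a better predictor of their results than purified protein would be.

It is possible that the twelve won't include three of each kind, because mutations in the catalytic region may leave you with mostly bright strains. The biochemistry wouldn't create any more dark ones, though, and the plate reader will show you the split much sooner.

Nothing else needs to change. Skip the purification and autophosphorylation assay, run the measurements as you describe, and give the class the three clearest bright and three clearest dark strains.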